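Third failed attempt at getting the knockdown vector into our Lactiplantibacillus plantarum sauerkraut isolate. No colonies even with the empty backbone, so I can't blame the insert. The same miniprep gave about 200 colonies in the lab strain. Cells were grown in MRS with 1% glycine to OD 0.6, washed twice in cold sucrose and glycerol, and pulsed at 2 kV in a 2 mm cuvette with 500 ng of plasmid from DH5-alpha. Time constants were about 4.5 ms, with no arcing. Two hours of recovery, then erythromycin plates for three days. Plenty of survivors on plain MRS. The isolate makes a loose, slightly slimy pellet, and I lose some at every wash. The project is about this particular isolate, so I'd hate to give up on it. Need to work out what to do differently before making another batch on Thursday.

My best bet is that the isolate restricts DNA carrying DH5-alpha methylation, with the slime a close second. The lab strain result, time constants and survival argue against bad DNA or a faulty pulse.

Before Thursday, prepare the backbone from a dam/dcm-negative E. coli such as JM110, since unmethylated DNA transforms some L. plantarum strains far better. Also try plasmid from the lab strain, or Lactococcus lactis if the replicon allows, for a different methylation pattern.

The slime is probably exopolysaccharide, which obstructs DNA and costs you cells. Harvest at OD 0.4, spin at 8,000 g for 10 minutes, and add two cold 10 mM MgCl2 washes before two or three in sucrose and glycerol. Concentrate 100-fold. The wall may also need more weakening, so grow with 1, 2 and 3% glycine and use the highest that allows reasonable growth.

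Compare 1 µg of each prep at 2 and 2.5 kV, including the lab strain and a no-DNA control. Recover for three hours in MRS with 0.5 M sucrose and 0.1 M MgCl2, then plate everything on the lowest erythromycin concentration that suppresses untransformed cells.

Colonies only with the new DNA point to restriction, while colonies with every prep implicate the envelope. If all fail, try another replicon, since a native plasmid may be incompatible, then sequence the isolate to identify its restriction systems.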